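Dear student,

A yeast geneticist would naturally assume that leaving a probe polymerase switched on gives the fairest test of whether silenced DNA resists being read. Yet protection that is strong at two hours looks feeble after prolonged exposure, possibly because the enzyme exploits fleeting openings over many generations.

A tissue engineer might likewise wait months to scan a mineralised gel implanted under mouse skin. Without a bone-inducing protein, the mineral can vanish by about five weeks, perhaps because retained growth factors run down. Both researchers would look after the effect had faded, and judge it slight. Now to your plan.

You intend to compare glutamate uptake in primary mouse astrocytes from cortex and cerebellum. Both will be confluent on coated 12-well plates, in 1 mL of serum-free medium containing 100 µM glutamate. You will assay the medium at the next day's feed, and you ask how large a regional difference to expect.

Feeding starts your clock, as induction and implantation start theirs, and your next-day sample is the late scan. What could erase your difference is the slower culture catching up once the faster has nothing left.

Patient-derived glioblastoma monolayers, which share uptake machinery with astrocytes, can strip this much glutamate from serum-free physiological medium in about three hours, then go nearly without for 21. Findings vary between labs, and your cells are different, so I only suspect that both regions will read near zero. That would reflect your supply and hide any difference in speed.

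Find out by sampling at 0, 0.5, 1, 2, 3, 6 and 24 hours beside cell-free wells. Compare the corrected initial slopes per mg of protein. If too few points stand clear of the assay's floor, sample sooner or use more medium.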